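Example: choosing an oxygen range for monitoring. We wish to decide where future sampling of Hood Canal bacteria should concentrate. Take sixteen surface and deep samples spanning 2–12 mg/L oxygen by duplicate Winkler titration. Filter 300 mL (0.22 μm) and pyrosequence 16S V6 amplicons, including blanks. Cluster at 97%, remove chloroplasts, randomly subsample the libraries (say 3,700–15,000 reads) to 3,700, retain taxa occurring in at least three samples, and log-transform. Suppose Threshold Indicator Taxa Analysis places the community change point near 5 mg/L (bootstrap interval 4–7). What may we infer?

Threshold Indicator Taxa Analysis tries successive dividing points along a gradient and finds, for each taxon, the split that best separates its abundance and frequency of occurrence. The community change point is where the standardised scores, summed over many declining or increasing taxa, peak. Bootstrapping the water samples shows how much that point depends on which samples were collected.

Subsampling discards up to three quarters of a library, so we might ask whether another draw would move the threshold. A taxon at 1% abundance yields about 37 of 3,700 reads, give or take roughly six, which is small beside the severalfold shifts that make a good indicator. Very rare taxa will drop in and out, but that noise is unrelated to oxygen and largely averages out in the sum. To move the threshold substantially, many taxa would have to shift together by chance. A new draw might nudge it to a neighbouring sample, but having only sixteen samples is the larger uncertainty, and the interval already reflects that.

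We may infer that community composition changes most sharply near 5 mg/L oxygen, plausibly anywhere from 4 to 7, and thus well above the conventional hypoxia limit of 2 mg/L. Future sampling should concentrate across 4–7 mg/L, with some samples on either side to bracket the transition.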